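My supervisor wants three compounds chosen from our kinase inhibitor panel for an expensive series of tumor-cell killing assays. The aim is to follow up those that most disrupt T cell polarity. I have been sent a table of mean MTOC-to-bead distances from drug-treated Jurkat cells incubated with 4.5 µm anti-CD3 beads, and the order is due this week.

Sorting this table could select inhibitors of bead uptake. Jurkat cells can engulf these beads, bringing them near the MTOC, so blocking engulfment might lengthen distances without affecting polarity. I cannot tell how much this matters from averages. Before ordering, I will retest the panel using anti-CD3-labeled cells on flat glass coated with capture antibody. I will rank compounds by how much they reduce the fraction of MTOCs centered at the glass in z-stacks, allowing for cell height. I would trust bead rankings only from confirmed external contacts, after membrane staining showed uptake was rare across treatments.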